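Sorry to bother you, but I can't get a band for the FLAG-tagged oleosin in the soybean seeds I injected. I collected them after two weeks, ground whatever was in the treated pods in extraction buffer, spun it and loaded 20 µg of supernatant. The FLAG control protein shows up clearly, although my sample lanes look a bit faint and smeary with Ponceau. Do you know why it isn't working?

Most likely you're throwing the oleosin away. It sits in oil bodies, which float into the fat pad during the spin, leaving little in the supernatant. Your control shows that the FLAG detection works.

1. Fix the extraction first. Grind frozen tissue straight into buffer with 2% SDS and 50 mM DTT, and heat at 70 °C for ten minutes before spinning. To enrich instead, grind in cold, detergent-free buffer with 0.4 M sucrose, spin at 10,000 g for 20 minutes and dissolve the pad in SDS buffer.
2. Expression may be diluted or already fading. Take only healthy seed tissue around the injection site, leaving out pod wall and brown or aborted seeds. Compare days four, seven and fourteen, since a seed promoter may peak later than 35S.
3. The faint, smeary lanes suggest lipid carryover or degradation. Add protease inhibitors, clean up by acetone precipitation and recheck the concentration with a detergent-compatible assay.

The quickest test is to run total SDS extract, fat pad, supernatant and pellet side by side, with uninjected seed as a negative. Use a 12 to 15% gel and 0.2 µm PVDF, as oleosins are only about 16 to 24 kDa.

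If every fraction is blank, check for transcript by RT-PCR, and confirm the tag is in frame. Testing in Nicotiana benthamiana leaves also helps, provided your promoter works there.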